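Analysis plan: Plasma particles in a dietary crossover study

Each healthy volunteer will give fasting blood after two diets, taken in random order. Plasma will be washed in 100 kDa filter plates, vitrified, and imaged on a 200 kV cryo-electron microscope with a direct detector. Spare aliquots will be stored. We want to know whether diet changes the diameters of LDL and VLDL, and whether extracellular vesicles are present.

**Endpoints.** Imaging will supply the within-person change in discernible VLDL diameter. LDL size will come from NMR of spare aliquots. The filters retain immunoglobulins, fibrinogen and residual albumin despite washing, and these obscure LDL in projection. Pooling all visible particles would therefore overestimate typical size.

**Grid acceptance.** We will pass thin vitreous ice showing filled 30–80 nm spheres without bilayers. Granularity is expected. Neither distinct LDL nor vesicles will be required, and 18–25 nm candidates will be listed as putative and excluded from comparisons.

**Vesicles.** We expect only occasional small ones. For clearer VLDL and vesicle images, separate aliquots will undergo size exclusion on a 35 nm column. These fractions are depleted of LDL and will not be used to assess it.

**Validation.** Pilot counts will determine image numbers. Automated picks will be checked manually for each preparation, and counts will not be reported as plasma concentrations. Evidence for masking is qualitative and comes from one imaging setup, so we will compare equal amounts of purified LDL in buffer and spiked into washed plasma.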